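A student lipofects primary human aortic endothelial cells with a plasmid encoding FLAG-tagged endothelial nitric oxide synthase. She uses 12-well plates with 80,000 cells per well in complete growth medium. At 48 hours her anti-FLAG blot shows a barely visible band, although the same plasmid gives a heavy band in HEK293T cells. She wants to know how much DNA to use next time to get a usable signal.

**1. Why might more DNA disappoint?**
Cytosolic DNA probably activates cGAS–STING and TBK1/IKKε, whose interferon response suppresses expression. Use only 2.5 µg per million cells, here 200 ng.

**2. What should she change?**
She should add the TBK1/IKKε inhibitor MRT67307 to 5 µM just before the complexes, keeping complete medium. She can expect roughly four to five times more protein, which an inhibitor-free well will let her check.

**3. How should she time it?**
She should rinse off complexes by 4 hours and **replenish the inhibitor**, because brief treatment fails. Washout follows at 24 hours, and lysis at 48.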